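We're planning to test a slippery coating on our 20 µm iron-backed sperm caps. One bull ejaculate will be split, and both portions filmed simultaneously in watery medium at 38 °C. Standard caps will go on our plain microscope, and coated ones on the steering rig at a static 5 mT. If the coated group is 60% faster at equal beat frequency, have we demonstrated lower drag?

Differences in donor or sample age would normally worry me, but splitting one ejaculate and filming simultaneously removes them. However, the groups differ in how freely they can turn, and you are taking equal rhythm to mean equal propulsion. An elastic motor can keep its tempo yet change its stroke when held differently.

Only your coated caps will be magnetically aligned, so any benefit of alignment would be awarded to the coating.

A 5 mT steering field alone can produce just the result you describe: about 1.6 times the speed, with frequency unaltered. The cause is probably a different waveform when the head's yaw is restricted. You therefore could not claim lower drag. Put both cap types on the steering rig, and record each at zero and 5 mT, using about 500 frames per second for three seconds. Credit the coating only with a gain in distance per beat at matched field strength.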